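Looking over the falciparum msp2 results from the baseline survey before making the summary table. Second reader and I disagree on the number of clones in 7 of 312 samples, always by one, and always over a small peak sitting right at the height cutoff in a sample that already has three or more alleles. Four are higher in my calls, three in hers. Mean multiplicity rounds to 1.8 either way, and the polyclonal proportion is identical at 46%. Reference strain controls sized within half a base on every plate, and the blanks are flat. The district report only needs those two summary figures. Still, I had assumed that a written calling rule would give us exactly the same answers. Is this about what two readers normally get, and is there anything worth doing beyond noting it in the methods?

Yes, agreement on 305 of 312 samples (98%) is as good as you can expect from two readers. A written rule still leaves borderline decisions when a peak sits at the cutoff, especially in a crowded trace. The four to three split gives no hint of reader bias, and your controls are clean.

Nothing needs rerunning. Use the designated primary reader's calls, keep both sets on file, and make the table. For the methods, you could write: "Two readers agreed on clone number in 305 of 312 samples (97.8%). The remaining seven differed by one peak at the height threshold, with no effect on reported mean multiplicity (1.8) or the polyclonal proportion (46%)."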